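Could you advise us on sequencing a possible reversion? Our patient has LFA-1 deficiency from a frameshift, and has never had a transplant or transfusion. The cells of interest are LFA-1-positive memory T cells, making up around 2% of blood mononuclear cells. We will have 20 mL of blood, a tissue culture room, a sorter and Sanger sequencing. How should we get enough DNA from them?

Cells from a donor would be the usual concern, but that history excludes a graft or transfusion as their source.

The real decision is whether to multiply scarce material before reading it. Growth gives you more of whichever cells divide, and those needn't be the ones you came for. Here, on evidence from only a few patients, the deficient T cells expand normally with phytohemagglutinin or CD3/CD28 and the memory revertants don't, possibly because they are terminally differentiated. A line would probably show only the inherited frameshift, and you would wrongly dismiss reversion.

Take your DNA from uncultured cells. Stain for LFA-1 and memory markers, adding CD4, CD8 and γδ because the revertant lineage varies. Sort positive and negative cells, extract directly, and amplify the region by PCR, for which a few thousand cells are ample. Don't count on growing the positive fraction, since removing competitors is unlikely to restore division. Compare the two fractions, looking both for a return to the normal sequence and for a second change that restores the reading frame.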